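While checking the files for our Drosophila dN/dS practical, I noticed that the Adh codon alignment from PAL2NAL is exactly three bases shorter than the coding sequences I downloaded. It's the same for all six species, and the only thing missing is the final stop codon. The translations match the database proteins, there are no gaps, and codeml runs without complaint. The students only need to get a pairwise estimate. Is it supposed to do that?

Yes, that's expected. PAL2NAL builds the codon alignment from your protein alignment, and the terminal stop has no amino acid to match, so it gets left off. The codon models in codeml only include sense codons, so you would have wanted it removed anyway.

Your files are ready for pairwise estimates with runmode = -2 and seqtype = 1. A line in the handout about the missing three bases will save you the same question from the students.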